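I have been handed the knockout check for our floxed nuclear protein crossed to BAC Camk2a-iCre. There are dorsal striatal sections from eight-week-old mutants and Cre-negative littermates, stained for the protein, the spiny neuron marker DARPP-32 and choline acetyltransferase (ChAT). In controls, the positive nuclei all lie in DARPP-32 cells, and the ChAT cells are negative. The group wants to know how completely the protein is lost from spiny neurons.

Before I equate missing nuclei with spiny neuron deletion, I should consider what else this driver reaches. It recombines in around 80% of striatal cholinergic interneurons. That matters when those cells express the floxed gene. If they are its main striatal source, efficient deletion removes some 80–90% of positive nuclei even with the interneurons alive, and anyone expecting them to be spared will misread the slide.

Our controls have no protein in ChAT cells. The interneuron contribution to the loss is f × r, where f is the cholinergic fraction of positive cells and r is the recombined fraction of cholinergic cells. My f is zero, so the product is zero whatever r may be. A reporter cross to measure r would not alter my answer. The ordinary reading holds, and I will do the ordinary count.

1. I will confirm the genotypes and have someone code the slides.
2. I will choose matched dorsal striatal levels and image them with identical settings.
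3. I will apply one threshold throughout and count protein-positive nuclei per square millimeter.
4. I will count DARPP-32 cells in those fields and score the fraction retaining the protein, so that I can distinguish missing protein from missing cells.
5. I will average sections within each mouse, since the animal is my replicate.
6. I will calculate fractional loss as 1 − (mutant density ÷ control density) and give its uncertainty across animals.

Provided that DARPP-32 cell density holds steady, I will report that value as the fraction of expressing spiny neurons that have lost the protein. The slides I already have are enough to do this.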